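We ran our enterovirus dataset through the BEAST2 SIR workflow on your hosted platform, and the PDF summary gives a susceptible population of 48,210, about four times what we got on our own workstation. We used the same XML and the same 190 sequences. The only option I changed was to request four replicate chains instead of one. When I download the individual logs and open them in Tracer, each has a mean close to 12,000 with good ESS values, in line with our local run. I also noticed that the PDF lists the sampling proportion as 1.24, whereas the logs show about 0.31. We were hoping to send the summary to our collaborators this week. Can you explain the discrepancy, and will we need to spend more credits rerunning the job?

You shouldn't need to rerun the job. It looks as though the PDF summary added the four chains' estimates together instead of averaging them. Dividing 48,210 by four gives about 12,050, and dividing 1.24 by four gives 0.31, both matching your logs. A sampling proportion also cannot exceed 1. I haven't inspected the report code, but the agreement between the individual chains and your local run points firmly to a reporting error.

Please hold back the current PDF. You can produce a correct summary from the files you already have, without spending credits:

- Load all four logs into Tracer, discard the burn-in from each (10% is usual), and check that their distributions overlap.
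- Select the Combined trace and export the means, medians, 95% HPD intervals and ESS values. You should see about 12,050 susceptibles and a sampling proportion of 0.31, ideally with every ESS above 200.
- If your collaborators want a single log, merge the four in LogCombiner, removing the burn-in there. Set the burn-in to zero when opening the merged file so that it isn't removed twice.
- If they need a summary tree, combine the tree files in the same way and run the result through TreeAnnotator.

Take every figure from the combined logs rather than dividing the PDF values by four. Other parameters may be affected too, and intervals or derived quantities such as the transmission rate may not be wrong by the same factor.

To request a corrected PDF, send support the job ID, the report and the four logs, pointing out the 1.24 value, and ask for it to be regenerated from the existing output. Resubmitting with four chains would probably reproduce the error. In the meantime, the Tracer table and plots are suitable to send this week, with a note giving the number of chains, their length and the burn-in.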